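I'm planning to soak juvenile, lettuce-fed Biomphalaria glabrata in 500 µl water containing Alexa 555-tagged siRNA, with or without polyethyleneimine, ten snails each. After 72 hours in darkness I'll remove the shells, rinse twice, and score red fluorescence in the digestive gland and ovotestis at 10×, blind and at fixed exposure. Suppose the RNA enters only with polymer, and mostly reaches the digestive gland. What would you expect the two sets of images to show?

I start with what could glow red in these snails besides Alexa 555. The digestive gland contains pigmented granules and, after a lettuce diet, chlorophyll breakdown products, so I wouldn't expect it to be black even without uptake. Could that imitate or hide delivery? To imitate it, the polymer would have to increase the natural fluorescence substantially, since both groups share the same diet and tissue. I see little reason for that at a tolerated dose. To hide it, the background would have to approach saturation or vary between snails by as much as the added signal. Chlorophyll pigments emit mainly around 670 nm, well away from the dye's peak near 565 nm, so a bandpass filter removes most of their light, and three days without food should clear much of the gut. Some broad granule fluorescence will remain, but a bright dye concentrated in the gland should show above it.

I also wonder about polymer complexes sticking to mucus and surviving two rinses. That could produce bright surface specks, but the shell covers the gland and ovotestis during the soak and is then removed. I would expect any carryover to be patchy and superficial, rather than following the gland's lobules.

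So I expect the polymer group to show clearly stronger red fluorescence through the digestive gland, probably granular and somewhat uneven, with much weaker signal in the ovotestis. Without polymer, I expect only a dim natural glow in the gland and little in the ovotestis. The difference between groups at fixed exposure is the evidence for polymer-dependent delivery. I wouldn't read the faint signal in the polymer-free group as uptake, and a few snails soaked in plain water would confirm that baseline if you want to state that naked RNA gives no detectable entry.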